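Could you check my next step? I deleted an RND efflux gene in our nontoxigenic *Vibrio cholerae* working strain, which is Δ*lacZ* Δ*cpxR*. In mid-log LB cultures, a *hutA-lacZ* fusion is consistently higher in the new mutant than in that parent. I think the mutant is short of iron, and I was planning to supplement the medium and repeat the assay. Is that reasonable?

Yes, go ahead. Elevated *hutA* misleads when efflux loss activates the Cpx envelope stress response, which induces the gene through CpxR and is itself silenced by iron. Both of your strains lack *cpxR*, so that route cannot explain their difference, and relief of Fur repression is the sensible reading.

Grow both strains with and without added iron, harvest at matched density, and divide mutant activity by parent activity for each medium. If iron closes the gap, report that the result supports reduced iron availability in the mutant in LB.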